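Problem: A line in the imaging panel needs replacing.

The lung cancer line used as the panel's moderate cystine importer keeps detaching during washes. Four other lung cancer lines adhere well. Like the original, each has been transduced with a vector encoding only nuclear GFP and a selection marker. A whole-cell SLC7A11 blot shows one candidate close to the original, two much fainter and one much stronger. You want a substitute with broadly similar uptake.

The usual approach is to pick the closest band, and its flaw appears when one line makes SLC7A11 from an introduced construct while the other uses its own gene. Added SLC7A11 tends to yield less uptake at the same band intensity, even at modest levels. The proposed reason is competition with other transporters for SLC3A2, the partner required for delivery to the cell surface. That observation rests on a small number of tagged lines, but in such a comparison you would select by measured uptake and anticipate a heavier band in the engineered cells.

Here, the vector supplies only GFP and a selection marker. All five lines make their SLC7A11 from the endogenous gene, and endogenous abundance broadly follows uptake across cancer lines. Go ahead and choose from the blot.

1. Confirm that the lysates came from healthy cultures grown in the same medium to similar density. Stress can change both expression and transport.
2. Check that the exposure is unsaturated and the loading is within the linear range. Otherwise, different amounts of protein can look alike.
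3. Subtract local background from each SLC7A11 band, then divide by that lane's total protein stain or loading control.
4. Divide each candidate's normalised signal by the original line's signal on the same membrane.
5. Take the candidate whose ratio is nearest to one, and confirm the ranking with independently prepared lysates, as you would for any blot.
6. Enter it in the panel records as a moderate expresser with broadly similar predicted uptake. An exact transport rate would need its own measurement, but this choice does not require one.

Provided the routine checks hold, use the candidate that already resembles the original. There is no reason to favour the much stronger line, which would probably import more cystine than you want.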